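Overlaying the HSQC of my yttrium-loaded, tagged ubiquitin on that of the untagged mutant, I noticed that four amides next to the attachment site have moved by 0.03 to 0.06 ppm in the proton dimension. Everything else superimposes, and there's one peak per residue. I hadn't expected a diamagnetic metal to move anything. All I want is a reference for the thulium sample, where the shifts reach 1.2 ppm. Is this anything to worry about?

No, that looks like a good reference. Changes of 0.03 to 0.06 ppm beside the attachment site are normal, because the tag and its bound ion alter the local chemical environment without any paramagnetism. With everything else superimposing and one peak per residue, the fold is intact and there is no sign of a mixture.

Calculate each pseudocontact shift as the thulium value minus the yttrium value. The local changes are present in both samples and cancel, which is why you use yttrium rather than untagged protein. Record both spectra in the same buffer at the same pH and temperature.

When pairing peaks, look along diagonals, since each amide moves by about the same ppm in proton and nitrogen. Those four nearby amides may be broadened beyond detection with thulium, which is also normal.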